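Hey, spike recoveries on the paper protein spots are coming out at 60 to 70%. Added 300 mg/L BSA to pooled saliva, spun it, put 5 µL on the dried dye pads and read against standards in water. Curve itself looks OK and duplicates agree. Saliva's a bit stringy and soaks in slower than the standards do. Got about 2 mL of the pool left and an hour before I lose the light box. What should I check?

My best bet is mucin. Stringy saliva wets the pad slowly and spreads differently, so it develops less colour than standards in water. Dilution is the quickest fix, and you can test it alongside two other suspects.

- Spiking before the spin may have sent some BSA down with the mucus. If so, spiking afterwards will restore recovery, though real samples could lose protein the same way.
- Saliva's own protein plus the spike may put you on the flat part of the curve, which dilution also fixes. Convert spiked and unspiked readings to concentrations before subtracting.

Assuming the remaining pool is unspiked, I'd use the hour like this:

- Spike 200 µL with 300 mg/L BSA (6 µL of 10 g/L stock into 194 µL). Spin it alongside 1 mL of unspiked pool at about 10,000 g for 5 minutes.
- Use the unspiked supernatant to make neat, twofold and fourfold dilutions in water. Split each, adding 300 mg/L BSA to one portion and the same volume of water to the other. Spike water too, to check the stock and pipetting.
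- Spot 5 µL duplicates with fresh standards, using reverse pipetting because stringy saliva tends to deliver short. Image at your usual time and again 10 minutes later.

If neat saliva spiked after spinning recovers well and the pre-spin spike doesn't, the loss is in the pellet. If recovery rises with dilution, it's viscosity or curve flattening, and a neat spiked reading near or above your top standard points to flattening. If the saliva catches up in the later image, lengthen the read time. Low recovery in water points to the spike itself.

Use the smallest dilution that gives 80 to 120% recovery. If none does, calibrate by standard addition in diluted saliva. Freeze the leftover pool, since thawing and respinning usually makes it much less stringy, and take all your images before analysing any.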